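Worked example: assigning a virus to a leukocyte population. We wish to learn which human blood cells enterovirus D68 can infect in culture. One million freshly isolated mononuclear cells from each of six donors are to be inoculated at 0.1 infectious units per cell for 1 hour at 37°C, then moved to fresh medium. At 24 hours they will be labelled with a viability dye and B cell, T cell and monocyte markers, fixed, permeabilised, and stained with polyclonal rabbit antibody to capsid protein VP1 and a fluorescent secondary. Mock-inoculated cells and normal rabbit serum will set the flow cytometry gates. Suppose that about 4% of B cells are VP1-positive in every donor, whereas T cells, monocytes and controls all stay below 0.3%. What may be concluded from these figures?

I'll start by following the capsid protein. About 100,000 infectious units go in, along with many more noninfectious particles. Most unbound virus leaves at the medium change, while the rest stays on cells or is taken inside. If B cells make up roughly a tenth of the culture, 4% is about 4,000 cells, so there is enough inoculum to infect them without any spread.

Could those cells simply contain engulfed virus? They would need to concentrate enough particles to clear the gate and preserve the antigen for a day. At this low dose, I would expect input capsid to give a weak signal, whereas replication makes a great deal of it. Monocytes are also far better scavengers, yet they are negative. Selective binding to B cells remains possible, but I would expect a dim shift across that population, and virus-specific B cells are much too rare to supply 4% in every donor. New synthesis is the likelier source. Staining just after inoculation, or using UV-inactivated virus, would confirm it.

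Next I ask what gets left behind at harvest. Adherent monocytes may stay on the plastic, and cells killed early by infection would fall outside the live gate. This could hide some infection in other populations, so it limits the negative finding, but it could hardly create the B cell signal. At staining, nonspecific antibody binding should also appear in the mock or normal serum controls, and it does not.

I would conclude that a small, reproducible fraction of B cells is very probably infected, and that B cells are the main detectable target among the live populations examined at this dose and time. I would not call T cells or monocytes wholly resistant, or claim that B cells release infectious progeny, which would need a rising virus titre.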